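At first glance, unusually bright cytometer events suggest that Candida yeast lacking the enzyme Cht3 contain more fluorescent material per cell. In rich broth, however, these cells remain joined, and the instrument reads each cluster as one. Growth on nutrient-poor Winge agar separates them, for unknown reasons. In general, unrecognised grouping raises the apparent amount per individual and lowers the number.

**Exercise**

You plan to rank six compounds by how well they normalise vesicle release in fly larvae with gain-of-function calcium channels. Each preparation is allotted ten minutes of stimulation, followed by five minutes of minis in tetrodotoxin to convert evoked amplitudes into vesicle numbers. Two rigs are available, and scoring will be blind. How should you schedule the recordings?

**Solution**

The timetable assumes that each calibration event is an individual, although any groups among them will distort the count. Here the mini replaces the cytometer event, and vesicles replace cells. Mutant minis probably include several vesicles at times, so release reads low. A compound that merely shrank those minis would seem to increase release, spoiling the ranking.

Unlike the yeast's agar, tetrodotoxin doesn't reliably deliver singles. It abolishes giant events, as calcium removal does, but minis can remain inflated.

Replace that block with low-calcium stimulation without tetrodotoxin. Reserve the first sessions for titrating each genotype and treatment from about 0.14 mM until roughly 80% of stimuli fail. Then allow time for a saline exchange and about 500 stimuli per preparation, giving about 100 successes. Use the first evoked peak above the failures as quantal size, and book the rigs around these longer recordings.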